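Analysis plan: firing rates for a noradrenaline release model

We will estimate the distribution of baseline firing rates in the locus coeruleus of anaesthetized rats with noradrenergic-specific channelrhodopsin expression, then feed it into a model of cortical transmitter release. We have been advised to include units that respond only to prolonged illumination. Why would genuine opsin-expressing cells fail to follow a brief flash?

The likely reason is that small photocurrents charge the membrane slowly: in rat slices, cells with weak currents often need longer pulses. Brief-flash criteria miss slow responders, so our model would rest on a subset of the population.

We will count units excited by pulses of up to 1 s as provisionally tagged, recording the duration required. Since results vary across laboratories, we will test our own slices, separating out slow units should unlabelled neighbours also be excited. We expect excitation only in labelled cells, and will then fit the distribution to fast and slow units together.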